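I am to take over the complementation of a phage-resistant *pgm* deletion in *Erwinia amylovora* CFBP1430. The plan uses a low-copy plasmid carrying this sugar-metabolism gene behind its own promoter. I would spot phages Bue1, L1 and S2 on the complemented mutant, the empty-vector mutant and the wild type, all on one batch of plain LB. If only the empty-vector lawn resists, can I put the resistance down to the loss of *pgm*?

These three phages make me think about the medium. When this mutant is complemented from an arabinose-inducible pBAD plasmid, the inducer confuses the result, because 0.2% arabinose on LB restores infection by Bue1, L1 and S2 without the gene. An induced versus uninduced comparison then cannot say what produced the plaques.

My construct uses the gene's own promoter, however, and all three strains share plain LB. No inducer is being added, and the two mutant lawns differ only in whether the plasmid carries *pgm*. The ordinary comparison answers the question, and no inducer control is needed.

I will grow the strains to similar densities, pour the lawns and spot tenfold dilutions of each phage. I will calculate each titer as the plaque count divided by the product of the volume spotted and the dilution. Dividing by the wild-type titer will show how complete the rescue is.

If the complemented strain regains sensitivity while the empty-vector strain stays resistant, I will attribute the resistance to the loss of *pgm* and write it up.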